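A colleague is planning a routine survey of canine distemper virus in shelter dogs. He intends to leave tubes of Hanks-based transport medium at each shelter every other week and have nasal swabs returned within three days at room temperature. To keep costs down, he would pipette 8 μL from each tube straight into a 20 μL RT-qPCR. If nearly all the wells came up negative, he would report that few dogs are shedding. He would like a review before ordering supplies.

Most people would reach for transport medium first, but it is a poor partner for direct amplification. In SARS-CoV-2 BEARmix reactions, more than about 1 μL of the Hanks-based medium V-C-M inhibits amplification. He should assume that 8 μL puts his own assay at risk of false negatives.

Water containing proteinase K allows about 13 μL in those reactions and improves detection. It also suits his deliveries, because the dilute enzyme stays active for over two weeks at room temperature. SARS-CoV-2 RNA in spiked nasal fluid lasts three days in proteinase K water at that temperature when recovered by QIAamp Viral RNA extraction.

I would revise the plan as follows.

1. Supply tubes already holding 1 mL of 0.4 mg/mL proteinase K in water, so that digestion needs no uncapping.
2. Have staff insert the swab, cap and date the tube, and keep it at room temperature for no more than three days.
3. Heat the closed tubes under suitable containment, for 30 minutes at 37°C and then 30 minutes at 75°C. Continue treating them as infectious until inactivation is confirmed locally.
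4. Extract 140 μL and elute in 40 μL. Purified, concentrated RNA is more sensitive, and direct addition after storage is untested.

Preservation of distemper RNA from dog swabs, particularly in older tubes, is an extrapolation, and the whole survey depends on it. He should collect one positive specimen into a two-week-old tube and compare aliquots processed on day zero and day three. Similar Cq values are the likely outcome, while a higher value on day three calls for earlier processing. With matching values, he should stock the shelters with proteinase K water every other week and budget for extracting every swab within three days.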